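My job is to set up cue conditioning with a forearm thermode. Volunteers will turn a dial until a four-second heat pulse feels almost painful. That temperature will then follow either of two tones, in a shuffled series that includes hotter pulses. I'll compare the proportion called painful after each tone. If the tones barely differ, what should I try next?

More pairings are tempting, but I notice that the person who picks the intensity later has no say over its arrival. Pain under one's own control is probably milder, and stronger stimuli nearby may add sensitization. My dial setting could thus become plainly painful in the shuffled series. Both tones would draw mostly "yes" answers, and I might abandon conditioning that had worked.

With electrical trains, a self-set threshold can overshoot enough to defeat both a below-threshold target and a shorter train. Recalibrating doesn't remove the bias, and ratings can rise along with the chosen current. For heat this is only a suspicion, so my next move is to check the proportion painful averaged over both tones, under the real schedule. If it is well above 50%, I'll lower the test temperature in small steps, keep it identical for both tones, and pilot again while confirming that the hotter pulse still hurts. I'll also log temperature and ratings by block. If the average is already near half, I'll turn to the pairings.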